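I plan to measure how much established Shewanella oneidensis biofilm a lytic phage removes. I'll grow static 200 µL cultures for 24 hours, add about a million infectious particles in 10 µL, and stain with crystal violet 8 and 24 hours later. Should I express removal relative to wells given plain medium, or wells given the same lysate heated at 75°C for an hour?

The heated lysate looks better matched, but it qualifies as a control only by lacking one activity. Whatever else such a reference does gets credited, in reverse, to the treatment. In RNA splicing assays, a "neutral" insert can carry an overlooked motif that suppresses a splice site, so that truly inert inserts look like enhancers.

Your equivalent would be an ineffective phage that looks like a biofilm remover. Heated stock can increase Shewanella biofilm, although here the reason is unknown. If it raised staining by 30%, a live stock that did nothing would seem to remove 23%. Real stimulation could also be hidden.

So divide by wells given 10 µL of plain medium. Keep identically diluted heated stock as a separate treatment, because reports from different labs conflict and you need to check yours. At each staining time, use blank-corrected means to calculate 100 × (treated − medium) / medium for each stock, and report both values.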